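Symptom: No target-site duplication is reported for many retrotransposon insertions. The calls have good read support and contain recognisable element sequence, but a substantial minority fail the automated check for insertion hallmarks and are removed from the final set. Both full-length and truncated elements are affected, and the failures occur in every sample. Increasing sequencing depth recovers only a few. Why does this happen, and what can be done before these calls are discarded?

The likeliest cause is that the check is too strict or is looking in the wrong place. Failure in every sample, with little gain from depth, points to a systematic problem.

Target-site duplications (TSDs) are usually about 7 to 20 bp and often A-rich, so they merge into the poly(A) tail. Aligners also shift breakpoints within the duplication, and one consensus error defeats an exact match. Assemble each insertion with its flanks, align it to the empty site, and search about 50 bp around both junctions, allowing one mismatch in longer matches. Use shuffled flanks to estimate chance hits.

Next, the boundaries may be wrong. Transductions and 5′ inversions can mislead a search anchored on the repeat annotation, so use the ends of the whole inserted sequence.

Finally, some real insertions have no TSD, because they integrated bluntly, deleted target sequence or, rarely, bypassed the endonuclease. Other calls are duplications or deletion polymorphisms that merely contain an old element, and belong in a separate class.

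To distinguish these, inspect 30 to 50 failures alongside a few passes. Overlapping flank alignments indicate a missed TSD, abutting ones a blunt insertion, and a gap a target-site deletion.

Keep TSD status as an annotation, retaining calls supported by a poly(A) tail, young subfamily and endonuclease motif. Resolve important ambiguous cases by junction PCR and sequencing.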